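Protease inhibitors are used to identify which enzyme cuts a protein. On endothelial cells grown in serum, however, both plasmin and a chymotrypsin-like enzyme shorten annexin A2, leaving almost indistinguishable fragments. Blocking either can seem to achieve nothing. In general, a measurement that two processes can satisfy is insensitive to losing one.

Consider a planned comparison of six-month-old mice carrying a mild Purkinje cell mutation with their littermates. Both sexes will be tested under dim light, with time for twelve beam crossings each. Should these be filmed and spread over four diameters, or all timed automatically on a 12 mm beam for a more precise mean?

Crossing time, like fragment size, can be reached by two processes, so one may conceal the other's loss. Walking corresponds to the blocked enzyme, and crawling to the one still cutting. Mutants can sometimes crawl as fast as littermates walk, and even a precise mean would then suggest health.

Choose filming, at 12, 10, 8 and 6 mm, since deficits may be confined to the middle beams or the last. Before examining times or slips, assign every trial, blind, to walking, crawling (belly dragged or sides clasped) or failure. Compare the share of attempts that each mouse walks at each diameter. Because masking is not found in every laboratory, also compare crawl and walk times within a diameter.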